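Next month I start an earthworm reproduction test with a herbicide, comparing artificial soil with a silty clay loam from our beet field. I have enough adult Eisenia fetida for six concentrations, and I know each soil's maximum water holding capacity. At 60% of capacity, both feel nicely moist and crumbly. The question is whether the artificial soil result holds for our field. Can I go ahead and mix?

Match matric potential first, because feel is unreliable. The standard 40–60% fits artificial soil, whereas your loam could be near −1,600 hPa at 60%, dry enough to halt cocoon laying. Take a tensiometer reading of artificial soil at 55%, expecting about −40 hPa (pF 1.6). Start the loam at 75%, let it equilibrate for two days, and adjust until the readings agree. Natural soils can require roughly 65–80%, so document the departure. This target has only limited support, so check that controls reproduce similarly in both soils.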